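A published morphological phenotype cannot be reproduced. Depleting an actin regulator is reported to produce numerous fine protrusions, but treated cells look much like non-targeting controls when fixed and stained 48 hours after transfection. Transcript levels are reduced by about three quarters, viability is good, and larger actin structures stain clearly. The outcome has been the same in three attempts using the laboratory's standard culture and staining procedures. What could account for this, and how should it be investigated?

The likeliest explanation is that too much protein remains. A 75% fall in transcript at 48 hours can leave plenty of a stable actin regulator. I would consider these causes in order:

- Depletion may be insufficient. Blot at 48, 72 and 96 hours, aiming for about 90% protein loss, and retransfect at 48 hours if needed. Use two independent siRNAs, including the published one.
- Fixation may be destroying fine protrusions while sparing larger structures. Skip the PBS prewash and gently add 37°C 4% formaldehyde in cytoskeleton buffer for 15 minutes. Including 0.1% glutaraldehyde, quenched afterward, improves preservation.
- Culture conditions may mask the phenotype. Match the published coating, serum, density and time since replating, and score cells with free edges. On fibronectin, fibroblasts can build stress fibers and focal adhesions instead of extra filopodia. This may not apply to every regulator, so check treated and control cells on bare glass or poly-L-lysine too.
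- Imaging may miss faint protrusions. Use a high-NA oil objective near the coverslip and expose for the cell edge.

The quickest test is to image live cells by DIC or with a membrane marker, fix and reimage the same field, and blot a parallel well. Protrusions that disappear implicate fixation. If they are absent in live cells despite good protein loss, look to culture conditions or the cell line.

Should all that fail, request the authors' cells and protocol, and try a CRISPR knockout. A phenotype seen only with their siRNA, and not reversed by resistant cDNA, is probably off-target.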